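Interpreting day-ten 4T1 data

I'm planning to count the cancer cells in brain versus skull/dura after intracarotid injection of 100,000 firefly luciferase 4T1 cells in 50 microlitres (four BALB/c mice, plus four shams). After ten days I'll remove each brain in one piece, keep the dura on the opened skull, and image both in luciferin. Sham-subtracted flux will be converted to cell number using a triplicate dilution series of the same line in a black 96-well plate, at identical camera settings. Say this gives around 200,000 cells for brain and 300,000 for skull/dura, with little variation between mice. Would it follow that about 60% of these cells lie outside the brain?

Let's follow a photon from a cancer cell to the camera. In our calibration plate, it crosses a little clear liquid. From exposed dura, it crosses a thin layer of tissue. From inside an intact brain, it may cross several millimetres that scatter light and absorb much of the shorter-wavelength firefly emission. One plate curve assumes the same detected light per cell in all three settings. Sham subtraction removes background but cannot restore lost photons, and agreement between mice would be expected even with a large shared bias.

How much bias would matter? Our ratio is 300,000 to 200,000, so a brain cell only needs to look 1.5 times dimmer than a skull/dura cell to erase the majority. A few millimetres of brain can plausibly cost severalfold to tenfold, as a rough estimate. Cells within skull bone also lose light, and superficial brain lesions lose little, but we have no reason to expect these losses to balance. With an illustrative threefold relative loss, we would have 600,000 brain cells against 300,000, leaving only a third outside.

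We also need to get substrate to the cells. Bath luciferin and oxygen reach thin dura readily, whereas the centre of an excised brain is poorly supplied and soon runs short of ATP. That probably pushes the result in the same direction, again undercounting brain.

So no, the 60% figure would not follow. We could say that skull/dura gives 60% of the detected light and contains tumour, but its share of cells is probably lower, and the brain may well hold the majority. To count them, we should homogenise each compartment completely and assay luciferase with excess substrate and ATP, using standards of known cell numbers spiked into the matching sham tissue. Quantitative PCR for the luciferase gene, with tissue-matched standards, would also work.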